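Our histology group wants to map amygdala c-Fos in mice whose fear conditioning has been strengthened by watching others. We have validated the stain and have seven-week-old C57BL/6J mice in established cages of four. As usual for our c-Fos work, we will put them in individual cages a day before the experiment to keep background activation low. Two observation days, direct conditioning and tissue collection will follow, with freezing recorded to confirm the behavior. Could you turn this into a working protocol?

Leave out the individual cages. C57BL/6J observers isolated from just a day before observation can acquire fear less well during their own conditioning, so you risk collecting brains in which the behavior you want to map has been weakened. Deal with background staining through matched controls.

1. Maintain compatible same-sex groups for two to four weeks, apart from demonstrators. Transfer each group intact to a clean cage 24 hours before starting.
2. Place each observer in the chamber for five minutes and deliver one unsignaled two-second, 0.5 mA priming shock.
3. Have it watch two demonstrators receive ten 30-second tones ending in shock, one every 120 seconds. Keep waiting mice outside the room, because distress calls can themselves support learning.
4. Put it back with its familiar cagemates overnight, and repeat the demonstration the next day.
5. Hold it alone in a clean cage for about 15 minutes, then present five tones and five pairings, at a shock level piloted to avoid maximal freezing.
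6. Express immobility as a percentage of each 30-second tone, or of the 28 preshock seconds on pairings. Trials 1–6 measure socially acquired fear, and trials 7–10 measure direct acquisition.
7. Collect tissue at a fixed delay, commonly about 90 minutes, with identical handling for every mouse.

Run equally housed and primed controls whose demonstrators receive only tones, and others whose demonstrators receive unpaired tones and shocks. Confirm the behavioral boost before interpreting cell counts. Because the last observation and conditioning occur close together, c-Fos will reflect both.

Support for the housing advice is limited to freezing in young mice from mixed cages, so same-sex groups are an extrapolation, and the consequences for c-Fos are unknown. If you need to know them, cross housing with observation and test the interaction for both readouts.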